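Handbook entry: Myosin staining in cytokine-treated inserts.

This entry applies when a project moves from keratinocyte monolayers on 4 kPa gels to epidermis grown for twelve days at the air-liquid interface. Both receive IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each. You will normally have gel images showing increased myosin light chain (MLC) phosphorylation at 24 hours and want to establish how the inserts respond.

1. Plan for a decrease in the inserts. Monolayers gain phospho-MLC even on soft gels, so copying their response predicts the wrong direction. Weakened junctions and impaired differentiation may explain the loss in tissue.
2. Stain untreated sections first, to learn which structures carry the signal. Look for basal cytoplasmic phospho-Ser19 and suprabasal phospho-Thr18/Ser19 outlines.
3. Subtract background and divide treated by control intensity within each model. Then examine layers and borders, because averages conceal fragmented outlines.
4. Stain E-cadherin, β-catenin and keratin 10 at 24 and 48 hours, because junctional protein can fall without transcript changes and differentiation also suffers.
5. Record nuclear/cytoplasmic YAP separately. Nuclear entry and junction disruption happen in both models, so neither indicates more phospho-MLC.
6. Verify CCL20 induction and the rise in parallel monolayers before discarding dim inserts, because successful stimulation can look like failure.
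7. Pilot independent cultures, because no standard fold change exists and support comes mostly from one immortalized line. Report phosphorylation only, since staining does not measure force.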